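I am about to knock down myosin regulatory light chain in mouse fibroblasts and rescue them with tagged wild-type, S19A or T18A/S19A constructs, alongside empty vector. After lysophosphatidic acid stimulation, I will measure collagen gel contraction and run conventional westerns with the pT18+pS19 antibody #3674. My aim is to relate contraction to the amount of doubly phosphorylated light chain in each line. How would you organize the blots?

Your S19A construct keeps threonine 18. In porcine endothelial cells given thrombin, a phosphate there is enough for #3674 to detect this mutant on blots, so be prepared for it in fibroblasts too. A conventional western could lead you to credit contraction to two phosphates when the protein carries one.

Run all four stimulated lysates on conventional gels and on Phos-tag gels, which resolve phosphate number. Start with 3.5 μg per lane on 10% polyacrylamide containing 30 μM Phos-tag and 60 μM MnCl2. Soak in transfer buffer with 2 mM EDTA for 30 minutes, then without EDTA for 15. Transfer, fix for 45 minutes in 0.5% formaldehyde in PBS, and probe duplicates for total light chain and with #3674.

The vector lane identifies endogenous protein surviving the knockdown. An S19A signal one step above its unphosphorylated form, absent from the double mutant, is pT18 alone. A blank lane supports specificity only if the total blot shows phosphorylated S19A. Plot contraction against the two-phosphate fraction from the total-light-chain Phos-tag blot.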